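Conflicting results with the protein alpha-1-antitrypsin might hastily be put down to poor technique. However, medium from blood cells treated with one commercial preparation can suppress an inflammatory signal, while an equal dose of another achieves little. Purification probably determines whether a reactive group on the protein is free.

Similarly, two wholemeal flours may seem to differ in digestion-resistant starch merely because they were assayed with different enzyme lots. The labelled activities match, but flour components possibly impede one lot more. In both examples, equal amounts on paper conceal unequal materials.

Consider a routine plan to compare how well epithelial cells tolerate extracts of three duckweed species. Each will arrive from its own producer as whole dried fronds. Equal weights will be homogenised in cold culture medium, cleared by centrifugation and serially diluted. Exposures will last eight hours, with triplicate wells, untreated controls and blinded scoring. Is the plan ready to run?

Matching weights, like matching protein concentrations or enzyme units, leaves manufacturing history free to influence the result. Here that history includes the nutrient solution that dried on each crop. Harmful residue would lower the tolerated dose, and the least thoroughly rinsed crop could be declared the most toxic species.

Whereas the protein and enzyme call for testing and reserving lots, a surface deposit may simply be removable. Dried microalgae can lose much of their toxicity when washed before disruption, possibly because growth salts come away. For duckweed this remains a conjecture, so the plan needs a pilot.

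Wash a portion of each crop twice in isotonic medium, starting at 10% w/v and keeping the fronds whole. Homogenise at 4°C, then titrate alongside unwashed extract and the saved washes, basing all doses on starting weight. Check protein and pigment for leakage. If toxicity leaves with the washes while those contents stay behind, wash every sample before ranking the species.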